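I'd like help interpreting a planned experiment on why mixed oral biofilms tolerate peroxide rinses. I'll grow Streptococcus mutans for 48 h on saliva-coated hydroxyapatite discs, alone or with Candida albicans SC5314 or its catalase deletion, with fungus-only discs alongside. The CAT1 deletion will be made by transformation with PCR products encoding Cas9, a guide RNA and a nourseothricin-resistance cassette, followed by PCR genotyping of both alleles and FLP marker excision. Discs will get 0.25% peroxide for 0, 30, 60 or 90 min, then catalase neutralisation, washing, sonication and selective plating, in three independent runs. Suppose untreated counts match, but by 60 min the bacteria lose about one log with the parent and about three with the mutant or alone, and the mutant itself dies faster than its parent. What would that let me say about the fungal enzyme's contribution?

I first wonder what else making the mutant did. Transformation and marker excision can cause aneuploidy or loss of heterozygosity in Candida, which locus PCR would miss. But an unrelated change would have to erase a hundredfold protection while leaving untreated counts intact. Losing catalase predicts both that and the mutant's own sensitivity, so an accidental mimic seems unlikely.

Next I consider the handling. The neutralising catalase arrives after exposure in every group, and sonication and selective agar are shared too. Oxygen bubbles could dislodge biofilm from the parent discs, but that would lower recovery and understate protection.

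Could the mutant's faster death remove some other shelter? Dead hyphae and matrix would largely remain over an hour, so physical cover should persist. Some other activity of living fungi could contribute, but peroxide breakdown is much the simpler explanation for protecting a catalase-negative neighbour.

I would conclude that fungal Cat1 is required for essentially all of the roughly hundredfold bacterial survival advantage at 60 minutes under these conditions, most likely by consuming peroxide. Restoring CAT1 would firm up the attribution, and measuring residual peroxide would help distinguish local shielding from depletion of the whole rinse.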